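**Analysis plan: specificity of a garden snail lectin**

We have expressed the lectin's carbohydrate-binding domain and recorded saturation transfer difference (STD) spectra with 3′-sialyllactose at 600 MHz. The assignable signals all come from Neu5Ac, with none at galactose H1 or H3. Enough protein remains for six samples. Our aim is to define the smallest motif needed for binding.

We will assign the motif from a ligand comparison. The existing spectrum cannot exclude galactose, which can bind through O4 and C6, whose nearby protons overlap with others, while even its linkage proton H3 stays silent.

We will test 3′-sialyllactose, 6′-sialyllactose and 2-O-methyl-α-Neu5Ac separately, using 2 mM ligand, 40 µM protein, 2 s saturation and 286 K. For resolved protons we will calculate STD = (Ioff − Ion)/Ioff from the off- and on-resonance intensities. Overlapped protons will be listed as undetermined.

Provided the parent binds again, these rules will apply.

- Binding of both new ligands will mean that Neu5Ac suffices, although affinities may differ.
- Failure of both will implicate galactose and its linkage.
- Failure of the isomer alone will suggest steric hindrance.
- Failure of the glycoside alone will suggest further contacts available with either linkage.

Negatives will be reported as no detectable binding at 2 mM. Because very weak binding and slow dissociation can both give blank spectra, we will use the remaining protein to check our conclusion by competition.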